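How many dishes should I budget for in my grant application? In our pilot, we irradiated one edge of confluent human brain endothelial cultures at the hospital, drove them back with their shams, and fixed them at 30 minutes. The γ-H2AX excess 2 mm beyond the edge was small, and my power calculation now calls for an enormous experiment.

Repeat the pilot with dishes kept warm and still at the hospital until fixation, and base your sample size on that. Driving probably shrank your effect. Cells seem to regenerate the signal locally, and mixing likely dilutes the messengers they need. Shams have no such signal, so they cannot compensate.

The evidence is limited and offers no standard multiplier, so include a driven group fixed at the same time. Subtract each group's own sham percentage, then take stationary minus driven excess to measure the loss. Keep the main experiment stationary too.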